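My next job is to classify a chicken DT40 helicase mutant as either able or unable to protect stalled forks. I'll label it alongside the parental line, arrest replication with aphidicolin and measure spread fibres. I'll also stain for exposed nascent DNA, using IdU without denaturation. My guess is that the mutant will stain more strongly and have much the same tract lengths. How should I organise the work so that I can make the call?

If my guess holds, length won't settle it. Hydroxyurea-stalled MRC5SV40 fibroblasts give that same pattern under RAD52 inhibition, yet an S1 nuclease protocol uncovers MRE11-dependent shortening. With a different species, drug and defect, I have a possibility to check.

The main thing is to run both lines three ways on the same day: spread directly, mock digested and S1 digested. I'll pick a harvest time before double-strand breaks accumulate.

For the digests, I'll follow the full S1 fibre protocol, spinning between washes because DT40 cells grow in suspension. That means 5–10 minutes in the sucrose buffer with 0.5% Triton X-100, washes in PBS and pH 4.6 S1 buffer, then 30 minutes at 37°C with 20 U/mL S1 or buffer alone. Afterwards I'll wash, pellet and spread.

Mutant tracts that fall below parental ones only with enzyme contain single-stranded DNA that I would otherwise miss. A difference that first appears in the mock points to handling. If it takes the enzyme, I'll withhold the label "protected" and test rescue with 50 µM mirin in digested samples.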